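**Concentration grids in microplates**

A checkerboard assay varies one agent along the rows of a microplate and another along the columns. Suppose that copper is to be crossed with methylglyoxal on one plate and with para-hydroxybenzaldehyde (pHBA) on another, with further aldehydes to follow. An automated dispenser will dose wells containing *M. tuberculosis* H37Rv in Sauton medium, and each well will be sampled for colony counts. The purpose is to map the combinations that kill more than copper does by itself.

The most consequential setting in the dispenser program is when each aldehyde is delivered. Methylglyoxal increases copper killing when the two are added together, and pHBA increases it when added 24 hours beforehand. Those who work with these cultures find that pHBA appears protective if delivered with copper, and that methylglyoxal protects if delivered early, although the timings have not been formally measured against each other. A single dispensing pass could thus misrepresent pHBA, while preloading the cultures with every aldehyde could misrepresent methylglyoxal. However many concentrations a grid contains, it tests only one schedule.

Program the run as follows.

1. Fill all plates from one culture on the first day, so that the cells are the same age when copper arrives.
2. Reserve untreated wells, a copper-only row and an aldehyde-only column on every plate. Give control wells matching solvent additions.
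3. Dispense pHBA on the first day, including a row at the established dose of 1.2 mM. Incubate all plates at 37°C.
4. After 24 hours, dispense the copper series across all plates. Make the range broad enough to allow for run-to-run changes in sensitivity.
5. During that same pass, deliver freshly diluted methylglyoxal to its plate.
6. Incubate for 10 days at 37°C with protection against evaporation, then spread dilutions from each well on agar.
7. Compare each combination with the copper-only well in its column. Score sensitization only in rows where the aldehyde alone is nontoxic.

Each additional aldehyde needs two grids, as does any change of strain background or medium. Seed both from one culture, dose one with aldehyde a day early and the other at the copper step, and retain full controls on each. Repeat independently and present both maps. A difference between them demonstrates that timing matters without identifying a mechanism.

When neither grid shows added killing, check that the copper-only wells yield countable colonies, and try other doses and lead times before excluding the compound. When both do, choose the more convenient program. When only one does, use its schedule for subsequent plates.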